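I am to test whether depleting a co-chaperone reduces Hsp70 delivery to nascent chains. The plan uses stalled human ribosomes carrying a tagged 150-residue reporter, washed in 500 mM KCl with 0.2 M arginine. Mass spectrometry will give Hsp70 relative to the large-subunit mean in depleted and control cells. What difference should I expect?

Unequal ribosome yield is the first objection anyone would make, but the normalization handles that.

I am less comfortable using recovery with an assembly as evidence of contact with one component. Whatever sticks to the rest gets counted too. Phage uptake assays go wrong this way, when particles on the cell surface are scored as having entered. For me, Hsp70 on the ribosome would inflate both samples, and I might wrongly dismiss the co-chaperone.

So I could see little difference, whatever happens in cells. This wash can detach the 40S, and probably creates a new Hsp70 site on exposed eL24. About 0.2 copies per ribosome could be entirely background, though that is untested for my reporter.

I will first check small-subunit recovery, compare lengths spanning unfolded and folded states, and map DSBU crosslinks. I will interpret the depletion only if control Hsp70 varies with length and links directly to the chain.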